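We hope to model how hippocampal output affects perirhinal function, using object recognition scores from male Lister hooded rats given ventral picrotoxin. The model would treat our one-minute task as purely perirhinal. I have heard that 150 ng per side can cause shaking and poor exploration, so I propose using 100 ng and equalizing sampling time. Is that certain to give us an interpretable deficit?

No, though it is worth attempting. Even 100 ng reduces sampling and can leave most rats shaking, with occasional seizures, without aversive stress. Weaker preference might come from that or from impaired recognition. Outcomes vary across labs, so compare your dose with saline, scoring signs for 30 minutes, sampling and locomotion. A deficit with all three normal is probably authentic, while a lost deficit might just mean too little disinhibition. Dorsal inactivation also impairs preference at one minute, which challenges your perirhinal assumption. Run the pilot and counterbalanced dorsal muscimol before fitting anything.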